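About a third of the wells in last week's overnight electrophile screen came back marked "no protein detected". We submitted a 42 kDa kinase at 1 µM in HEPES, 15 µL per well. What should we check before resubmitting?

Check the remaining well volumes first. My best bet is that overnight evaporation from 15 µL left too little for the needle to pick up reliably. The quickest way to separate the possible causes is to mark the failures on a plate map, compare them with injection order, and see whether any DMSO controls failed.

1. Failures at the edges or in visibly low wells suggest evaporation, while scattered ones can reflect bubbles or missed dispenses. Use 25 to 30 µL, heat-seal with foil, and spin at about 1,000 g for a minute. Confirm the minimum volume for your plate type with us.

2. Weak signal even in the successful controls suggests that the kinase is near the detection limit, adsorbing or aggregating. Try 2 to 3 µM in low-binding polypropylene, with 150 mM NaCl if you used HEPES alone. If fresh protein is much stronger than incubated protein, use 4 °C overnight or two to four hours at room temperature, accepting less labelling. Avoid Tween and Triton, which suppress the signal.

3. Failures confined to compound wells suggest precipitation or multiple labelling, which can spread the signal over too many peaks for the software to recognise. Ask for a few raw spectra, then retest those compounds at a fivefold lower concentration, keeping DMSO at 1 to 2% or less. If those wells held crude products quenched with hydroxylamine, also test the kinase with hydroxylamine alone, since some proteins lose signal in its presence.

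4. Failures that are consecutive or increase through the run suggest a blocked needle or fouled desalting cartridge. Ask us to check the protein standards from that run. If they also faded, the plate may only need reinjecting.

Before resubmitting everything, run about ten failed compounds, a few successful ones, and DMSO controls in edge and centre wells overnight at 2 µM protein in 30 µL. Add a freshly diluted kinase control just before analysis. If even that is weak, spin the stock and recheck its concentration. Treat the failed wells as untested, since they may still contain hits.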